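Dear student,

A weak result often means that something stood between the method and the thing sought.

A chemical aimed at the inward side of a cell's transporter may inhibit it only partly, even when supplied in abundance, because the membrane admits so little. Opening that membrane with sufficient detergent uncovers the full effect.

Likewise, a kidney stone ground briefly by hand may grow nothing in culture, probably because its few microbes remain inside the chips. Beating it to a slurry can recover them. Both remedies work on contact with the target, which bears on your contingency plan.

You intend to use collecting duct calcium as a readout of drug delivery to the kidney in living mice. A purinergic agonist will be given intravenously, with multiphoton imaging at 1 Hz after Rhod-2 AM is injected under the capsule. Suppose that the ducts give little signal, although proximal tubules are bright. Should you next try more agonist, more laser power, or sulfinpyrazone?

All three assume that the indicator has reached the cells. If it is held up outside, they will look silent whatever happens within. Your dye faces the same difficulty as the transporter reagent, and duct signals would go uncounted like the trapped microbes. You could end up blaming delivery of a drug that arrived perfectly well.

Subcapsular injection leaves ducts almost unlabelled, and sulfinpyrazone does not rescue them, which makes poor entry likelier than leakage. Since you need the tissue intact, change the route. Micropuncture a distal tubule or its adjacent interstitium with a tip a few micrometres wide, starting at about 10 µM. A capsular blister means that you are too shallow. Check duct brightness after 30 minutes. And don't celebrate the first threefold peak, since flowing ducts produce those unprompted. Compare mean signal and peak frequency with a matched baseline and vehicle.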